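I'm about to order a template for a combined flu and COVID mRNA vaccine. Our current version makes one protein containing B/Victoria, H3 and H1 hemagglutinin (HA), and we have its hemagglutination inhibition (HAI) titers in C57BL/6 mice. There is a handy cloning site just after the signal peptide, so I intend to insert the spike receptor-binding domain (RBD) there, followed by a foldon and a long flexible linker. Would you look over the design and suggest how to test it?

Move the RBD to the far end, giving signal peptide, B, H3, H1, RBD. Your convenient site puts a domain ahead of B HA, which can weaken HAI against B and even H3. The foldon and long linker cannot be counted on to protect them. B may need a free N-terminus, although that explanation is untested.

Keep the HA ectodomains whole. At each junction, use a foldon between glycine-rich linkers, with a long linker on the downstream side. Three foldons in a chain are workable.

Once you have seen full-length protein in the supernatant, vaccinate mice with the new and current versions in parallel. This control matters because support for the order is confined to mice and one B strain. Assay RBD antibodies and HAI against all three viruses. For each virus, take new minus current mean log2 titer as d, and report 2^d with a confidence interval.

Should the longer fusion lose potency, mix your existing mRNA with an equal mass of RBD mRNA and test that formulation.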